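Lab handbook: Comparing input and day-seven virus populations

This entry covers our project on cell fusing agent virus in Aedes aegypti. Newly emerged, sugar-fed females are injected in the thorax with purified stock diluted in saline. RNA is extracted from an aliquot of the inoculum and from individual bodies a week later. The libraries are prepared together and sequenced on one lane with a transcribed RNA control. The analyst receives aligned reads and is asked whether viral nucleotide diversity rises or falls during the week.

Use the sequenced inoculum as the baseline. An input needs extra scrutiny when its RNA comes from a bloodmeal, because some batches carry excess rare G>U calls, probably from guanine oxidation in blood, that inflate starting diversity. Here the virus is injected in saline and never contacts blood, so the standard comparison applies.

1. Trim and filter all libraries with the same settings. Differences in processing can otherwise look like differences between virus populations.

2. Keep the sites that are well covered in both the inoculum and the bodies, and subsample to matched depth. Deeper libraries reveal more rare variants, so unequal depth distorts the comparison.

3. Estimate background error from the transcribed RNA control. Its intended sequence is known, so its mismatches indicate how much apparent variation comes from transcription, library preparation and sequencing.

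4. Call variants in each sample separately, retaining low-frequency calls that rise above that background. Much of the real variation in a stock can lie below 1%, and an arbitrary high cutoff would discard it. Treat G>U calls like any others, since removing them without cause would lose real variants.

5. Calculate nucleotide diversity at each site as approximately 1 − Σp², where p is the frequency of each allele. Average over the same sites in every sample, including invariant sites, so that the values share a denominator.

6. Subtract the inoculum's diversity from that of each body, and report the mean difference with a confidence interval. Treat each mosquito as a replicate, because reads from one insect do not represent independent infections. A positive difference indicates a gain in diversity, and a negative one indicates a loss.

7. Record the depth, calling threshold and infection route with the result. Injection bypasses the midgut, so the conclusion applies to virus delivered directly into the body cavity.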